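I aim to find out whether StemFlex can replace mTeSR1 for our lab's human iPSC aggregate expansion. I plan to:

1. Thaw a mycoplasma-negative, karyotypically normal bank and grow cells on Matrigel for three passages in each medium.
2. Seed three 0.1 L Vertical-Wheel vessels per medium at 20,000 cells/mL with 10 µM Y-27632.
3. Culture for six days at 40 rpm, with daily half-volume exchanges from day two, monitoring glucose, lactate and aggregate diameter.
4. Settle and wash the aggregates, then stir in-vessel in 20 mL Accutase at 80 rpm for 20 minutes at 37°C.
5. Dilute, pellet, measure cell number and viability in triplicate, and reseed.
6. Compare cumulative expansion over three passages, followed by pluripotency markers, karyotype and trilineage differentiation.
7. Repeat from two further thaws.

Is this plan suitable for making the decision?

Choosing between these media requires that differences in recovered cells reflect performance in the intended process. Carryover from the original medium could distort early growth, but three adaptation passages in each medium should largely remove it. Seeding at 20,000 cells/mL is fairly sparse, yet reasonable with Y-27632 in a Vertical-Wheel vessel, where 40 rpm provides gentle mixing. Delaying exchanges until day two also lets aggregates form before medium is withdrawn.

Half-volume feeding might become limiting late in a passage, narrowing the gap between a faster culture and a slower one. Glucose, lactate and diameter measurements should expose the main nutrient and size constraints. They would not reveal loss of FGF2 activity, which could favor StemFlex because it is formulated for more flexible feeding. However, that would be a real practical advantage under the schedule being tested, and so would not invalidate the decision.

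Harvest is the likeliest place for an unnoticed bias. If one medium produced tougher aggregates, incomplete dissociation could lower its count while viability and pluripotency still looked excellent. Here, washing removes residual medium, and twenty minutes in warm, stirred Accutase is a reasonable treatment for these aggregates. The 20 mL volume only partly covers the wheel, but its lower portion should still mix the liquid in the rounded base. Substantial residual clumps would ordinarily be evident during counting, while damage from stirring at 80 rpm should appear as reduced viability or poor regrowth across successive passages.

Faster expansion could also conceal differentiation or selection of abnormal cells. Markers, trilineage differentiation and karyotyping address those possibilities. Small genetic changes can escape a karyotype, but short culture periods and separate thaws make a newly arising variant unlikely to explain a consistent advantage.

The comparison should go ahead as planned. The remaining risk of choosing the wrong medium appears low, and confidence is fairly high that the result will support a sound decision for this cell line, vessel and feeding schedule.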